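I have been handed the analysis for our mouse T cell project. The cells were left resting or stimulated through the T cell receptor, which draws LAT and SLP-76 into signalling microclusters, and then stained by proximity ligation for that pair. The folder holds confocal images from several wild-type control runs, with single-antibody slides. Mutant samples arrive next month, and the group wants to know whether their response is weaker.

Most people would start by counting dots. But clustering might enlarge spots without adding any, so I could miss a real response. Even for STIM1 and Orai1, labs disagree on whether counts rise, for untested reasons. I need to check our pair myself.

I'll export count, integrated intensity and mean spot area (positive area divided by count) for each cell, using one threshold per experiment and leaving large spots unsplit. Whichever measure most reproducibly distinguishes stimulated from resting wild-type cells becomes my primary readout, fixed before I see the mutants.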